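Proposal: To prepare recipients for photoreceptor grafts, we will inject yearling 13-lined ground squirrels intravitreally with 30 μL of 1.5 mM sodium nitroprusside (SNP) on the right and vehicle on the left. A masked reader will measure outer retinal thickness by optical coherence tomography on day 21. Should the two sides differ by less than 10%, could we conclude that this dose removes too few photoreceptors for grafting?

Review: Your criterion is a difference between two parts of one animal. Such a difference registers only what happens to one part and spares the other. It will be small when neither is harmed, and also when both are.

The left retina is your stand-in for an intact one. If it degenerates too, a well-lesioned recipient will fail your test, and you might discard a useful model or raise a dose that was already sufficient.

So that conclusion would not follow. In these squirrels, 1.5 mM SNP can damage the vehicle-injected eye, occasionally about as badly as the treated one. Nobody knows why, and the evidence is too sparse to give an average bias.

Please add volume scans of both eyes before injection, and randomize some animals, matched for age and season, to vehicle on both sides. Express each eye's loss as 1 − follow-up thickness/baseline thickness, and judge the dose by how far mean loss in SNP eyes exceeds that in the vehicle-only animals. Since lesions are patchy, have your reader record their extent and the integrity of the outer bands. Assess the left eyes of treated animals against the same controls, and report how many are injured.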